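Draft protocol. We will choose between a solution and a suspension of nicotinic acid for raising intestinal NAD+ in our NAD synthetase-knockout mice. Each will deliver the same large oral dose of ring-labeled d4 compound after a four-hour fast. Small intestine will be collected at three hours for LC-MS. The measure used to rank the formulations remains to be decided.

Comments. The tracer invites ranking by a marker that can part company with the effect, which leaves successes uncounted. Microbiologists meet this when a selected gene gains copies but the adjacent fluorescent marker, used to count them, does not.

Here the separable marker is the ring, and ranking by it could fail both formulations even if one works well. In these mice nicotinic acid yields unlabeled NAD+, probably because BST1 substitutes endogenous nicotinamide for the labeled base of nicotinic acid riboside. Please add these steps.

1. Give each formulation its own vehicle group.
2. Quantify NAD+ M+0 through M+4 per tissue mass, corrected for natural abundance.
3. Calculate dosed minus vehicle, with confidence intervals, for unlabeled and total NAD+, and rank by the total.
4. Use labeling only to assign the route. An unlabeled gain, accompanied by more labeled nicotinic acid riboside and unlabeled nicotinamide riboside, supports base exchange.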